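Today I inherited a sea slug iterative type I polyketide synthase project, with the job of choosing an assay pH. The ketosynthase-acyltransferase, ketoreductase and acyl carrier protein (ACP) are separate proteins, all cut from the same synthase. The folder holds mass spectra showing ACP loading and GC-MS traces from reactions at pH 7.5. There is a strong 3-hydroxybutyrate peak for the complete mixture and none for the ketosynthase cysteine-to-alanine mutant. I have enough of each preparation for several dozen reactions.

Do I need a different carrier before spending this protein? An excised ACP sometimes loads well but gives no product with its own active ketosynthase, which is why an untested system deserves a parallel reaction with *E. coli* holo-ACP. Here the native ACP already yields 3-hydroxybutyrate, and the blank mutant ties that product to our ketosynthase. These partners evidently work together, so I will keep them.

I will first run a short time course to find an interval in which product accumulates linearly. Then I will test pH 6.0 to 8.5 in half-unit steps, in triplicate, using overlapping buffers and constant protein and substrate concentrations. Each pH gets a mutant blank. I will release the product with base, acidify, extract, dry and silylate as before, and quantify it by GC-MS with an internal standard and a calibration curve.

I will recommend a pH near the middle of the best range, noting that it describes the whole coupled assay, including loading and reduction.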